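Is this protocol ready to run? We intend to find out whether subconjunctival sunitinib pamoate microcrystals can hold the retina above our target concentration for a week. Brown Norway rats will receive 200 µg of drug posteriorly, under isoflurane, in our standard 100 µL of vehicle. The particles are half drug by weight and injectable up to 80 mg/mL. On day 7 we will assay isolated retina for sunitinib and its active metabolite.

Many reviewers would ask whether albino eyes will misrepresent a melanin-binding drug, but your rats are pigmented.

I would pause over the standard vehicle volume, since it distributes a small amount of long-lasting material across a lot of tissue. A deposit that releases slowly is exposed to removal for days, and spreading it can help that removal more than it helps absorption.

In a rat, 100 µL raises a very broad bleb. It reaches more sclera, but probably also surrenders more drug to conjunctival blood and lymph, and some may escape through the puncture. Neither explanation has been tested. Your retinal values are nevertheless likely to be low, and you could reject a formulation that is capable of meeting the target.

With these crystals, the same dose in a few microlitres can deliver much more to the retina. Provisionally allow for a three- to twentyfold difference at day 7, bearing in mind that the supporting data are sparse.

So make one change before starting. Divide the dose by the product of loading and maximum solids concentration: 200 µg divided by 0.5 × 80 µg/µL gives 5 µL. Prepare the suspension at that strength, mix it immediately before each injection, and verify by assay that a microsyringe delivers the full dose through your needle. Keep the posterior site, note any backflow, and replace the 100 µL with 5 µL, or the nearest volume that you can deliver reproducibly.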